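When you use gene expression in blood cells to confirm a response to fasting, markers borrowed from human work can make a successful animal fast look like a failure. In human peripheral blood mononuclear cells (PBMCs), the PPARα targets CPT1A, SLC25A20 and PLIN2 rise with fasting. In PBMCs from young male C57BL/6 mice fasted for 24 hours, Cpt1a and Slc25a20 show no clear rise, and Plin2 falls. Yet the SREBP-1 pathway genes Srebf1, Insig1 and Scd1 decrease as expected, so requiring a rise in PPARα targets would lead you to reject good samples.

The SREBP-1 genes probably fall because insulin drops. Species is a likely reason for the PPARα difference, but not an established one, since fast length, baseline feeding and circadian phase also differ. Mice at 24 hours may simply be at a different stage of fasting. Running matched time courses in both species side by side would settle this.

In mice, confirm the response by a fall in Srebf1, Insig1 and Scd1, using qPCR with Srebf1a primers for Srebf1. Take a 200 μl fed blood sample two hours after lights-on. One week later, fast the same mice for 24 hours from that hour and sample again. Expect all three genes to fall across the group, with some animals responding less than others.

Results differ between labs, so check the pattern in your own mice before dropping either panel. Run both on paired fed and fasted samples taken at the same hour, verify the fast by weight loss and raised blood ketones, and check that your reference genes are stable. If neither panel responds, examine group size, baseline feeding, detection limits and cell composition before trusting either.

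The pattern applies to bulk PBMC mRNA from chow-fed C57BL/6JOlaHsd males aged 12 to 14 weeks. Don't assume that it carries over to females, sorted cells, or other strains, ages, diets or fasting schedules. The usual markers remain right for PBMCs from healthy adult humans, where all three are higher after a 36-hour fast than after an overnight one.

If the PPARα targets rise in your check, they are usable in your system. If only the SREBP-1 genes move as expected against stable reference genes, use them as your readout, and keep the samples even when Cpt1a is flat or Plin2 has dropped.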